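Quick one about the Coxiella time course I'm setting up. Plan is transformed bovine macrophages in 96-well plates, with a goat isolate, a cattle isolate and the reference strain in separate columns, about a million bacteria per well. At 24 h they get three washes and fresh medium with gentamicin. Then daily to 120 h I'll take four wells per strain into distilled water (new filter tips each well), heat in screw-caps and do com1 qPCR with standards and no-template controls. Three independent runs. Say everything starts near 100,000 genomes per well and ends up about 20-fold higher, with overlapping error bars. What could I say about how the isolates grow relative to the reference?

A rise from 100,000 to about two million genomes is a little over four doublings in 96 hours, or roughly one a day averaged across any lag and plateau. That is credible for Coxiella. Although qPCR also counts dead organisms and bacteria stuck outside cells, neither can generate new genomes, and Coxiella does not multiply in ordinary tissue culture medium. The increase therefore reflects intracellular replication. Similar starting counts also make the fold changes reasonably comparable.

One concern is that com1 is common to all three strains, so transfer between columns would go unnoticed and could make the curves converge. However, each well already holds about 100,000 genomes of its own strain. For a contaminant growing 20-fold to make a non-growing isolate look similar, it would have to arrive in comparable numbers, across replicate wells and in all three runs. Stray droplets would carry far less. Fresh filter tips, screw-caps and clean no-template controls also make substantial carryover during sampling and PCR unlikely.

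Another concern is that four days of gentamicin could allow some drug to reach the vacuole by pinocytosis and restrain growth. Aminoglycosides work poorly at the acidic pH of that compartment, however, and all strains receive the same exposure. To conceal a real difference, the drug would need to selectively slow the faster strain by just enough to match the others. Nothing here suggests that, and the 20-fold rise excludes strong blanket inhibition.

The supported reading is that the goat and cattle isolates both replicate in these bovine macrophages, with no detectable difference from the reference in genome accumulation between 24 and 120 hours. Overlapping error bars do not establish identical growth, so each isolate's fold increase is best reported relative to the reference, with a confidence interval from the three runs. A difference of roughly twofold could be missed, whereas a tenfold one should be evident. The conclusion applies to this cell line and does not establish equal infectious yield or virulence.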